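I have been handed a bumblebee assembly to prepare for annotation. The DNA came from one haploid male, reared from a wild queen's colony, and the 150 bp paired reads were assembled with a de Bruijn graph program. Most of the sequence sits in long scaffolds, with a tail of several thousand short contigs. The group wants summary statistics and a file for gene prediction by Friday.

My first thought is whether those short contigs make routine filtering unsafe. They could in a diploid with around 1% heterozygosity or more. There, alleles can end up on different contigs, and a shattered assembly can swell with redundant pieces while losing real sequence. A length cutoff would mask the trouble, and I would need to compare mapped depth and heterozygosity with k-mer expectations across several assemblies.

This DNA, however, came from a single haploid male. He carries one allele at each locus, so the assembler has no second version to split off. The short tail more likely reflects repeats, patchy coverage, or stray microbial DNA. There is no reason to run a parameter sweep in search of allelic expansion.

I will prepare it in the ordinary way. I will screen for contamination, record total length and N50 with the cutoff stated, and run BUSCO for completeness. Then I will set aside contigs under 1 kb, mask repeats, and pass the file on for gene prediction, keeping the unfiltered version in the archive.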